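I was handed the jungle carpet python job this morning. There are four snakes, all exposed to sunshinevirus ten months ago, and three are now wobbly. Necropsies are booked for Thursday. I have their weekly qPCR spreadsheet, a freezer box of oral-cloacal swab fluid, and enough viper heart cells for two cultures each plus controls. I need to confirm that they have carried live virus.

Most people would start with brain, given the wobbling. But this late, brain can be full of lesions and grow nothing, so I'll send it for histology. Shedding persists and fluctuates, which makes the freezer box my best chance. I'll find each snake's highest-load swab, early dates included, then vortex, clarify and filter it at 0.45 µm, and culture it with antibacterials and antifungals. Thursday's liver and kidney, pooled, get the second culture. The evidence is slim, so I'll keep other strong swabs for a retry.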